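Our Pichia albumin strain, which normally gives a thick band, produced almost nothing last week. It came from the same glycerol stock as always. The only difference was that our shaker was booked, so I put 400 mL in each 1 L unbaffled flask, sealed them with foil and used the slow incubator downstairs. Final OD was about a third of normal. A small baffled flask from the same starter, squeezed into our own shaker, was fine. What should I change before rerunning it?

Fix the aeration, because the cultures were almost certainly short of oxygen. Pichia needs a lot, especially on methanol, and the good small flask clears your stock and starter.

1. Use baffled flasks filled to 10 to 20%, so 100 to 200 mL per liter flask.
2. Replace the sealed foil with a breathable membrane or sterile gauze.
3. Shake at 250 to 300 rpm and 28 to 30 °C. If you must use the downstairs incubator, check its temperature and drop to 50 to 100 mL per flask, though waiting for your shaker is safer.

Start a fresh culture, confirm that it reaches its usual OD before any induction, and keep your normal feeding schedule. Run a small baffled control alongside, and check both supernatants on a gel after 24 hours of expression to catch trouble early.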